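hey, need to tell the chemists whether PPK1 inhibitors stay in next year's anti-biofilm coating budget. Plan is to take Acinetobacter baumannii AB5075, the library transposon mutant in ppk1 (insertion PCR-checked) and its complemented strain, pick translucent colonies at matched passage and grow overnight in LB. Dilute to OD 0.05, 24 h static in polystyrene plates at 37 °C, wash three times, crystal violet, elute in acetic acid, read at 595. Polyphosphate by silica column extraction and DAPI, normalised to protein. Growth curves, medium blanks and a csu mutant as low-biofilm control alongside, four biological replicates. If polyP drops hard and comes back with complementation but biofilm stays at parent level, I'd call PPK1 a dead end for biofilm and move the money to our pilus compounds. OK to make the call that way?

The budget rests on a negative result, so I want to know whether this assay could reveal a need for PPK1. That depends on whether the disrupted gene is the only PPK1. Where one enzyme does the job, a complemented knockout is a fair stand-in for an inhibitor, and in most species phenotypes track polyP. With two copies, the main polyP producer need not be the one that biofilm depends on.

Nothing in your plan would predict it, but work with A. baumannii shows that it is such an exception. Disrupting PPK1B can deplete polyP and leave biofilm intact, whereas disrupting PPK1A can reduce biofilm with little change in polyP. The mechanism is unknown and labs' results are mixed, so this is a risk to check in your own stock.

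I would keep the money in place for now. Find both copies by protein similarity, then put a mutant of each, with its complement, through your four-replicate assay. Drop PPK1 only if both single mutants and then a double mutant retain parental biofilm.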